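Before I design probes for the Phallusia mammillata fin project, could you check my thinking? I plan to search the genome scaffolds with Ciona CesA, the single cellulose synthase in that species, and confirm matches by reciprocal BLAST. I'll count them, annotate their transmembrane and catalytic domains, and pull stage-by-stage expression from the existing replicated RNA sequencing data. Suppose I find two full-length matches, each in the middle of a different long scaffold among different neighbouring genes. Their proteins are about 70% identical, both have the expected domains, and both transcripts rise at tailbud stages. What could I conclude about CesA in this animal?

An embryo inherits two versions of each chromosome, and ascidians are polymorphic enough that an assembler can mistake alleles for separate genes. Alleles, however, would share neighbours and encode nearly identical proteins. These sequences sit deep within different neighbourhoods and differ at about 30% of residues, far beyond plausible allelic variation.

As the embryo reaches tailbud stages, its epidermis prepares to make tunic and fin cellulose. Each CesA transcript is made, translated and degraded until lysis fixes its abundance. A brief collection delay is unlikely to create a replicated developmental rise. After fragmentation, a read could be assigned to the wrong copy, but at this divergence most reads should identify their source, so one active gene is unlikely to masquerade as two.

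The supported conclusion is that Phallusia mammillata has at least two distinct CesA genes, most likely paralogues, compared with one in Ciona. Both encode plausible cellulose synthases and are upregulated at a time consistent with tunic and fin formation. Distinguishing duplication in Phallusia from loss in Ciona requires a gene tree, and establishing each copy's role requires localization and perturbation. Probe design can proceed separately for each gene, using divergent coding regions or untranslated regions.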